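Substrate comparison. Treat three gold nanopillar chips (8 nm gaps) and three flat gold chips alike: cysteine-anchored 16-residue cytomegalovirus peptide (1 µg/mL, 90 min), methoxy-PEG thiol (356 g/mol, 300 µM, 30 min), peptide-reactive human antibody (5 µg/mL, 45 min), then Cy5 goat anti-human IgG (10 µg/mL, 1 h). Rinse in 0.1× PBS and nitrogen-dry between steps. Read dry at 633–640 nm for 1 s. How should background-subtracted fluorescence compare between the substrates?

Fluorescent immunoassays ordinarily use glass or plastic, relying on an accessible surface that does not quench the dye. Flat gold quenches Cy5 within several nanometres, and drying brings the antibody layer closer to it. Nanopillars also quench at contact, but their plasmons can strengthen red excitation and emission, and they offer more surface.

Access is one limitation. Peptide and PEG narrow the 8 nm gaps, so two antibodies, each roughly 10–15 nm across, will be largely excluded from the strongest fields. However, pillar tops and gap mouths remain accessible and still provide enhancement. Exclusion should reduce the advantage without removing it.

The labelled antibody could also stick directly to peptide or exposed gold. The PEG backfill should keep this well below specific capture at 5 µg/mL primary antibody, and reversing the ranking would require much heavier sticking on flat gold, which is unlikely. A chip without primary antibody would quantify this contribution.

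The nanopillars should therefore give clearly higher background-subtracted fluorescence, as a rough estimate severalfold to tens of times higher, depending on their resonance. That ratio combines optical enhancement, surface area and quenching on the flat reference, so it is not a per-dye enhancement factor.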